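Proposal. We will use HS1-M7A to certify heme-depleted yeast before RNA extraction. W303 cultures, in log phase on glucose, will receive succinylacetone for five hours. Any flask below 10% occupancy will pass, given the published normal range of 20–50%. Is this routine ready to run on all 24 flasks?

Review. Your pass mark assumes that another laboratory's stock was a neutral background. Standard hosts add things of their own, which the treatment then gets credit for. Proteins made in E. coli can carry phosphate, probably host-added, before any kinase touches them.

Here the host behind your range is S288C-derived yeast, whose defective HAP1 raises free heme. Your flasks could therefore pass even if the inhibitor did nothing.

W303 has functional Hap1 and usually leaves M7A below 10% without any heme deficiency. HS1, at roughly 70%, has room to report depletion. Before starting, calibrate both sensors in W303 and read untreated cells. If that pattern holds, switch to HS1 and require a fall from a matched untreated flask that clearly exceeds replicate noise.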